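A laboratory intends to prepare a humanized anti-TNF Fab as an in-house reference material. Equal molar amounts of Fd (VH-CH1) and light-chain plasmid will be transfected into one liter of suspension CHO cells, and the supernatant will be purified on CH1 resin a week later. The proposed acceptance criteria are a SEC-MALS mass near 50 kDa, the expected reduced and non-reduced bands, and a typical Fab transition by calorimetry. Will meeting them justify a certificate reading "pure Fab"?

Add non-reduced intact LC-MS before issuing the certificate. Without it, the plan cannot establish even that most of the protein is Fab.

Although most antibodies give no appreciable dimer, certain humanized heavy chains pair with themselves through a Fab-like interface. Transient CHO cultures secrete them as stable, disulfide-linked homodimers despite co-transfected light chain. An Fd homodimer binds CH1 resin, weighs about 50 kDa, reduces to 25 kDa chains and melts within the Fab range. It therefore meets every proposed criterion.

First, calculate the average mass of each mature chain, excluding signal peptides and including tags. The Fd–light mass is the sum of the two chains, and the Fd–Fd mass is twice that of Fd. Subtract 2.016 Da for each disulfide, and allow for expected modifications such as N-terminal pyroglutamate.

Second, desalt an aliquot and acquire its spectrum without reducing agent. Reduction would reveal which chains are present while destroying the evidence of how they were paired. Deconvolute over a range that covers both calculated masses.

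Third, look explicitly for each species. Fd–light alone supports Fab, within the detection limit. An Fd–Fd peak shows homodimer, though its intensity does not give an exact share. Finding Fd–light is not a reason to stop looking, since susceptible sequences give mixtures.

Fourth, if dimer is present, try a new transfection with a fivefold molar excess of light-chain DNA. In full-length IgG, this mix can make a few percent of dimer undetectable at some cost in yield, but it may not clear higher levels. Where the sequence may change, a single interface substitution in heavy-chain CDR2 or CDR3 is another option. In IgG, this cuts dimer roughly sevenfold or more, leaves some behind and can weaken binding up to about fourfold. Neither remedy is assured for Fab, so repeat the intact mass afterward.

Describe the material as consistent with Fab, Fd homodimer or a mixture while the measurement is pending. Certify only a lot that meets the original criteria and shows Fd–light without detectable Fd–Fd.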